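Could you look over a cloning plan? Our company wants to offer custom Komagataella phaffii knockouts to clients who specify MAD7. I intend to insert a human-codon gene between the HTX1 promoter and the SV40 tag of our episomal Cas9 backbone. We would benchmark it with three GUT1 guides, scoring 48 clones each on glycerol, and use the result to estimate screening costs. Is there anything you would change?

Reusing the backbone's tag is standard practice, but here it throws away most of your editing. With SV40 as its nuclear localization signal, human-codon MAD7 knocks out GUT1 in a low single-digit percentage of clones on average. The signal from the host's Set7 protein brings that above 50%.

Redesign the junction so that MAD7 ends in one Set7 signal in place of SV40. Put all three guides next to TTTN motifs, since CTTN performs very badly at GUT1, and score each separately so that a dead guide doesn't hide a good construct. If the benchmark disappoints, include a Cas9 control and test a different coding sequence with each tag. Repeat the benchmark whenever you recode, because host optimization can abolish disruption even with Set7.

Client genes will presumably benefit from Set7 too. They often edit much less efficiently than GUT1, however, and about a third of edited genes show in-frame changes. Build the Set7 version, and price each order for at least two guides, extra screening and sequence confirmation.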